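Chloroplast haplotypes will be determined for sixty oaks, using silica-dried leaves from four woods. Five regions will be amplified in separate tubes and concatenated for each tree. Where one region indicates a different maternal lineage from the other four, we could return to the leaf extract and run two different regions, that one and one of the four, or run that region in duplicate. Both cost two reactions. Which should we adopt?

These records combine parts that could each be mislabelled, and the options differ in how many sides of a conflict they sample. Replicating one side strengthens confidence in that side alone.

Oak chloroplast regions are inherited together, so a mismatch gives reason to suspect a swap, as it does in human mtDNA. If four products came from another tree, the duplicates would agree beautifully while you mapped the wrong lineage to that wood.

Take the first option. The dissenting region could be the only one from the right tree, and repeating it cannot vouch for the rest.

1. Using the original extract, amplify the whole dissenting region and a majority region that separates the lineages.
2. Assign each new sequence independently.
3. If only the dissenter changes, replace it. If the majority region changes, redo all five.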